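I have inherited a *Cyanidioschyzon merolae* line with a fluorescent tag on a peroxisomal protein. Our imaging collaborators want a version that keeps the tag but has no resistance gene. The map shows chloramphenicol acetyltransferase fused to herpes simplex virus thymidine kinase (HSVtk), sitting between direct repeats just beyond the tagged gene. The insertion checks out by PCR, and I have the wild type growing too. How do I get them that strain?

The usual move is to kill HSVtk carriers with ganciclovir, but that drug does not transfer reliably between these algae. It works in *Galdieria* yet barely slows marked *Cyanidiococcus*. If my carriers kept dividing, they would bury the few cells whose repeats have recombined.

I will use 5-fluoro-2′-deoxyuridine (5-FdU), which HSVtk turns into a thymidylate synthase inhibitor. This removal strategy works in *C. merolae*, although the dose of 10 µg/mL and the timetable come from *Cyanidiococcus*, so I must check them.

I will grow the tagged line and wild type in chloramphenicol-free MA medium with 0, 2.5, 5, 10, 20 and 40 µg/mL. On day 7, I want a dose at which most tagged cells are dead and wild type lives. If every dose merely slows growth, I will try another HSVtk substrate.

The dying culture stays in the incubator, with regrowth pencilled in for about day 21. Before shipping a clone, I will confirm excision with flanking and cassette-specific PCR and check chloramphenicol sensitivity, because kinase mutants could survive too.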